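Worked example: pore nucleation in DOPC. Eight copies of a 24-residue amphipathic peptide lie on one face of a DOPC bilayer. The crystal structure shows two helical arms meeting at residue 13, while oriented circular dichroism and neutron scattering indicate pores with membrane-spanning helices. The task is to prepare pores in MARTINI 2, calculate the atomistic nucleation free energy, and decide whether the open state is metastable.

The telling detail is that the bend comes from a crystal, whereas the membrane measurements point to spanning helices. The topology should describe the pore-bound state, so all 24 residues receive a helical assignment. A turn at residue 13 would let the arms close into a long-lived U. Carried through backmapping, such conformations can cost tens of kJ/mol and hide a metastable pore, although the calculation seems converged.

Measure opening by ξ, the smoothed share of slices in a transmembrane cylinder that contain water or phosphates. Drive it to 0.7 in 50 ns, allow 5 µs for lining, and proceed to 1 in increments of 0.1 lasting 500 ns apiece. Space windows by 0.05 up to 0.7 and by 0.025 thereafter. Relax each for 500 ns, backmap, and analyze the last 40 ns of 50 by weighted histograms. Look for an open-pore minimum across three replicas, alongside a bare control.

This choice has not held up uniformly across laboratories. Verify it by counting U-shaped and spanning peptides around backmapping and, resources permitting, repeating with a hinge.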